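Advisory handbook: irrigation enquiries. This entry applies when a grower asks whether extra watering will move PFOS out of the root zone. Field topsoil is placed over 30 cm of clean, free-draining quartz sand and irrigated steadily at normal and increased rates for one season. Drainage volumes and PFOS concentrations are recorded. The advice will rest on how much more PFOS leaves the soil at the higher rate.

1. Define removal as PFOS in leachate plus PFOS in sand. A thick, drained bed retains PFOS, and its main breakthrough starts only after months. Bottles alone can suggest that watering achieves little even while PFOS is leaving the root zone.
2. Before assembly, drip leachate-strength PFOS through small outlets with and without the bed, at each treatment's unsaturated flow per unit area. Express the added lag in millimetres so that it can be compared with that treatment's seasonal drainage.
3. Where the lag is a substantial fraction, first try reducing or removing the sand in small units of the grower's soil. The benefit is unconfirmed, so check for PFOS-bearing fines and shifts in wetness.
4. Where the bed stays, model its retention and sample through the main rise, because a small initial pulse can fade long before it.
5. Finally, extract soil and sand separately and balance them, with the leachate, against the starting mass. This shows where the PFOS went.
6. Advise the grower from the difference in removal between watering rates, counting everything in the sand as having moved below the roots.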